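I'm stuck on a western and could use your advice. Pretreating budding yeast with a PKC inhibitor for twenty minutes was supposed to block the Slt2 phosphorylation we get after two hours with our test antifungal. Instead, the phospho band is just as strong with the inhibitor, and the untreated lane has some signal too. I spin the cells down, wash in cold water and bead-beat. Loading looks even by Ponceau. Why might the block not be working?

I'd suspect the harvest first, since spinning and washing in cold water can activate Slt2 just as you remove the inhibitor.

1. Skip the wash. Add TCA directly to the culture to 10 to 20%, chill, pellet and bead-beat in TCA.
2. The inhibitor may not work in yeast, as many mammalian PKC inhibitors enter poorly or are pumped out. Titrate it, or try cercosporamide or a pdr5 deletion.
3. The block may fade over two hours. Keep the inhibitor present and sample at 30, 60 and 120 minutes.

Compare both harvests side by side, probe total Slt2, and include a 30-minute, 39°C heat shock with and without inhibitor. If only the heat response is blocked, test your antifungal's Pkc1 dependence in a sorbitol-supported pkc1 mutant.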